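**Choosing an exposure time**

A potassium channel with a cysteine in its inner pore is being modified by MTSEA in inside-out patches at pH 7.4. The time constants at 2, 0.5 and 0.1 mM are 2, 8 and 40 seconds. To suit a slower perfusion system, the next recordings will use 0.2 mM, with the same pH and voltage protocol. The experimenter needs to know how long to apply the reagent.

Proportional scaling fails when modification approaches a maximum rate, as it may when reagent must wait for a cysteine to become exposed. Dilution then slows the reaction less than expected. Here, however, concentration multiplied by time constant is 4 mM·s throughout a twentyfold range, so τ against 1/C passes through the origin.

Use the ordinary bimolecular relation, τ = 1/(kC). With k = 250 M⁻¹ s⁻¹, the time constant at 0.2 mM is 20 seconds. Apply reagent for four to five time constants, or 80 to 100 seconds in total.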